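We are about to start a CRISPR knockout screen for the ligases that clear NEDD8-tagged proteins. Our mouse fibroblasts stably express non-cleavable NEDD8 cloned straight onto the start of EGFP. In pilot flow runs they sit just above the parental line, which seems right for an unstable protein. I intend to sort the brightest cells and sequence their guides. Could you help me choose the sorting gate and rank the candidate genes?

Both depend on stabilized cells turning green, and yours may not. Direct NEDD8-EGFP fusions stay almost dark in mammalian cells even when abundant, so sorting would discard true hits.

First, reclone with eight linker residues between the domains, which should give a fluorescent but still unstable protein.

Next, verify this in your fibroblasts, since success isn't assured. Block ubiquitin E1 (10 µM MLN7243, two to three hours) and calculate fluorescence gained per unit of GFP band gained. Redesign if it is severalfold below a trusted destabilized GFP blotted alongside.

Then place your gate between the untreated and treated populations, and rank genes by guide enrichment.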